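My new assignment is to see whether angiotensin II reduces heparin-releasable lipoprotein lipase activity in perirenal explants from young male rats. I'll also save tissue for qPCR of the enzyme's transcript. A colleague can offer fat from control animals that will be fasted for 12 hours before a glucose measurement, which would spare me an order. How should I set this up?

The fast is what bothers me. Twelve hours without food removes the hormone's suppression of lipoprotein lipase mRNA, even when collection is otherwise well timed. In fed males, the transcript falls in perirenal fat taken 6 or 12 hours after lights-on, but not detectably in fat taken at lights-on or mid-dark. Low phospholipase C β4 is the likely explanation, though it is unproven and my plan needn't depend on it.

I'm measuring activity, for which the timing effect isn't established. Still, the protein also falls in six-hour fat and not detectably in mid-dark fat, so I have good reason to start at six hours. Unchanged activity in the donated tissue would tell me little about fed animals.

I'll divide each rat's fat between vehicle and 1 µM angiotensin II for 24 hours, using the mRNA to confirm that the tissue responded. I'll fix the preculture length too, since I can't say whether about two days in culture erases the influence of collection time. I'll decline the fasted fat and collect from fed rats six hours after lights-on.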